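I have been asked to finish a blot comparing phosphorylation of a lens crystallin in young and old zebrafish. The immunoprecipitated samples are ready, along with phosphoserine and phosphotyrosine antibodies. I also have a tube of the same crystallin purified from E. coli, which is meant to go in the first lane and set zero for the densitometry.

Can I call that tube zero? E. coli can phosphorylate serine, threonine and tyrosine on proteins lacking a kinase domain, and subtracting that signal would hide real phosphate in my fish samples. How often this happens is unclear, so I'll first blot this very batch untreated and get mass spectra searched for all three modifications. Simply adding phosphatase won't settle it, because real phosphate can survive, so I'd have to measure again afterwards. If the batch shows nothing, it can serve as planned. Otherwise I'll report its measured baseline and won't use it as zero.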